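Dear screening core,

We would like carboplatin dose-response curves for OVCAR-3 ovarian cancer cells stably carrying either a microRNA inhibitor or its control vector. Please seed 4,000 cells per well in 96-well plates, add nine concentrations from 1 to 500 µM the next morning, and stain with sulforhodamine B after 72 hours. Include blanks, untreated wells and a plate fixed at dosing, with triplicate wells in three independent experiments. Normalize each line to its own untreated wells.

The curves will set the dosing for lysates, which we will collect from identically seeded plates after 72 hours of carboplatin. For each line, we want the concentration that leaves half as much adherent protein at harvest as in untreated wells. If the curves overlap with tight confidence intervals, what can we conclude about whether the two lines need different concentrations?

Your target is the concentration that leaves half as much adherent protein as in untreated wells, and sulforhodamine B measures that almost directly. Since the lysate plates share the seeding density and the 72 hour exposure, I expect the answer to carry over well.

I do need the curves to cross 50% while they are still falling. Carboplatin kills slowly, and arrested cells can enlarge and stay attached, so the signal may level off at high concentrations. If it flattened near half, quite different doses could give the same reading. However, three days at 500 µM should take OVCAR-3 well below that, and nine logarithmically spaced concentrations would sample the descent in roughly twofold steps. A tight interval on the crossing concentration would rule this problem out.

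At the other end, crowded untreated wells could stop growing or exceed the reader's linear range, compressing a real difference. That seems unlikely with 4,000 cells of a fairly slow line grown for four days.

I also considered whether the microRNA inhibitor might change growth rate or cell size. Either could make lines with different sensitivity per cell produce matching curves, which would matter if you wanted to claim that the microRNA has no effect on carboplatin killing. It does not undermine your dosing, because those effects are already part of the quantity you have chosen to match. Normalizing each line to its own untreated wells is right for that purpose, and your plate fixed at dosing will show any growth difference anyway.

If the curves overlap tightly across three independent experiments, I would be confident that the lines need no meaningfully different concentrations under these conditions, with any remaining difference limited to about what the intervals allow. We can go ahead as written, read off where the curves cross 50% of untreated signal, and use that one concentration for both sets of lysates.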